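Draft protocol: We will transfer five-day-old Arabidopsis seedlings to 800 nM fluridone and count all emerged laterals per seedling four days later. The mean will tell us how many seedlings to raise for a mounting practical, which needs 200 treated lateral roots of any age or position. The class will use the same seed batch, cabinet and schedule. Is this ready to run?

Comments: Yield often varies between seed batches, but you are using just one. The count does merge root grown before and after treatment, and totals can mask local changes, as when whole-cell assays miss the suppression of the signal Rho at a blood vessel cell's underside. Indeed, fluridone adds laterals on older root and reduces them on new growth, so a total can mislead anyone asking how it affects branching.

That will probably happen on your plates too. However, you are asking how many laterals are available, and any position will serve. The total answers that exactly, so proceed as drafted:

1. Count all emerged laterals on day four.
2. Calculate the mean per seedling.
3. Divide 200 by that mean, and sow with your usual allowance for losses.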